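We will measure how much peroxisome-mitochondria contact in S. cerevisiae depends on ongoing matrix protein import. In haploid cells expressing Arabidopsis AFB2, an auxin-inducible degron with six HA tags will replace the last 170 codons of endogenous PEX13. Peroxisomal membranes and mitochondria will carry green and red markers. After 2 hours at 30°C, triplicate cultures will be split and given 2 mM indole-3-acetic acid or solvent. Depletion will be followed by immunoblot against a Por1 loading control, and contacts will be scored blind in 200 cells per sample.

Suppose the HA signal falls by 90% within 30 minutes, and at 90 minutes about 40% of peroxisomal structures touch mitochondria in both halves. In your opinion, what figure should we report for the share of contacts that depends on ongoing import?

Equal contact frequencies after 90% depletion would seem to mean that none of the contacts need ongoing import. That reading requires import to have been working before auxin was added, so the first question is whether the tagged Pex13 is functional.

Yeast Pex13 has about 386 residues. Replacing the last 170 removes nearly half the protein, including a membrane-associated segment and the whole SH3 domain, which binds Pex5 and Pex14. This truncation should severely impair or abolish matrix import from the moment the strain is made.

Both halves of each culture are therefore almost certainly import-defective already. The immunoblot shows that auxin destroys the fusion, but says nothing about whether it worked. Your imaging would not reveal the failure either, because import mutants retain membrane ghosts that still carry peroxisomal membrane markers. The 40% describes those structures, including chance overlap, and any import-dependent contacts would have been lost before the cultures were split.

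Rebuild the strain with the degron on full-length Pex13. Confirm that a PTS1 fluorescent reporter is punctate without auxin, and that newly induced reporter stays cytosolic after auxin, since previously imported protein will remain inside. Include untagged and pex13Δ strains when you score contacts.

You should report no figure from this experiment, and in particular not 0%. The share of contacts that depends on ongoing import remains unmeasured.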